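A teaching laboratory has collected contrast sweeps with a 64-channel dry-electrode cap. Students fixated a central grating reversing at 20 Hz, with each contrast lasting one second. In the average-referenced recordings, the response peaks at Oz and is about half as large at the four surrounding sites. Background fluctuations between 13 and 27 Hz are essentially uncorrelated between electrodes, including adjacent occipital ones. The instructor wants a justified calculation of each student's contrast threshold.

Model each channel as response plus shared background plus its own noise. When shared posterior background dominates, the whole-head average leaves it behind, and subtracting a small occipital cluster can remove more noise than signal. Here, however, adjacent channels fluctuate independently, so the shared term is negligible.

Let the response at Oz be S and each channel's noise have standard deviation σ. Subtracting the mean of four neighbors leaves S/2, while the variances add to σ² + σ²/4. The signal-to-noise ratio becomes about 0.45S/σ. Averaging 64 independent channels produces a very quiet reference, so the ordinary ratio stays near S/σ. Keep the whole-head average.

With bad channels repaired, average the trial waveforms at each contrast and take the Fourier amplitude at 20 Hz. Subtract the mean amplitude at 13–18 and 22–27 Hz, then divide by those bins' standard deviation to obtain z. Use the electrode with the highest mean z across the stronger half of the sweep. Going toward weaker contrasts, the threshold is the last nonsignificant step with at least three of its four predecessors above 2.33.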